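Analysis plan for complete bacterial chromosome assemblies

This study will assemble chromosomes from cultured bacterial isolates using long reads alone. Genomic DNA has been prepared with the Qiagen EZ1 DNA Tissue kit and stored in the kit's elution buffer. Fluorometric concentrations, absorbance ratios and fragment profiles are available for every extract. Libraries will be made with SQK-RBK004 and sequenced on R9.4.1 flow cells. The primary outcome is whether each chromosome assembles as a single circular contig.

Eluate volume will take priority over the nominal 400 ng input. Normalising every sample by mass would give the most dilute extracts the most EZ1 buffer, which reportedly inhibits library preparation beyond 2 µl.

Each reaction will receive the lesser of 2 µl and the volume containing 400 ng, brought to 7.5 µl with nuclease-free water. Samples delivering approximately 125 ng or more will proceed untreated, as this amount can support closure. Those delivering far less will be exchanged into about 20 µl of water with 1× AMPure beads, requantified and recalculated with a 7.5 µl maximum. Low A260/230 alone will not trigger purification.

The coverage target will be at least 50×. Barcodes will be flagged below roughly 30× coverage, 2 kb mean length or 3 kb read N50. Chromosomes left open by Flye will be reassembled with another program.

Because evidence for the volume limit is sparse, the first run will include one extract at several volumes and a bead-cleaned control, all separately barcoded. Any change of buffer or chemistry will require fresh validation.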